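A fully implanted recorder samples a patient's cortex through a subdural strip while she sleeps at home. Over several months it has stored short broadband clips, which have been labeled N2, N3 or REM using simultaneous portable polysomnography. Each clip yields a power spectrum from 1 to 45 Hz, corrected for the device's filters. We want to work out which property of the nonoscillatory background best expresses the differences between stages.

Activity that decays over a characteristic time produces a plateau followed by a falloff, modeled as P = 10^b/(k + f^χ). Define the knee as f_k = k^(1/χ). Differentiating on log-log axes gives the slope −χ/[1 + (f_k/f)^χ]. Lowering f_k therefore steepens any fitted line without changing χ, so neither broadband nor 30–45 Hz slopes determine how χ ranks.

Empirically, intracranial χ is almost constant across N2, N3 and REM, whereas f_k falls in N3. Hence, fit the curved model with peaks and compare f_k first. That constancy is provisional, so check it across nights.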